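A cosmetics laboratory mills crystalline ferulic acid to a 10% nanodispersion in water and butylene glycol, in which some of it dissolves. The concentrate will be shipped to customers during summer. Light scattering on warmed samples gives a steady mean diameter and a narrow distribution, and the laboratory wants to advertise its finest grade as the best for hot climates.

Follow the material through a warm container. Curvature raises solubility, so the tiniest crystals lose molecules to the liquid and larger ones collect them. Finer milling strengthens this drive, and heat speeds the transfer. A handful of needles can then coexist with countless nanoparticles, and a diluted scattering sample may contain only the latter. Steady readings therefore cannot support the advertisement. Inspect each grade undiluted under a microscope at 200× and 500×, initially and after ten sealed days at room temperature and 40 °C. Consider only grades without needles exceeding 2 µm.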